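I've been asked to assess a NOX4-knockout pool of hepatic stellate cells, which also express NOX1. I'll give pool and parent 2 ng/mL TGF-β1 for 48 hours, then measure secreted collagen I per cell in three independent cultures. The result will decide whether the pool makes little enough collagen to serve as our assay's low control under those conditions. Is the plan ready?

One enzyme gone, a relative present, and only an end product measured: that is how a backup gets overlooked. NOX1 can keep basal H₂O₂ high in these knockouts, its expression flat while shared p22phox rises, so collagen induction survives. Labs disagree on this, and a claim about mechanism would need checking with absolute peroxide rates, partner blots and transient NOX1 silencing.

But the error arises only when I infer a cause from the collagen. My job concerns the amount. If NOX1 keeps it high, the pool really is a poor low control, just as it would be for any other reason.

I'll run the plan unchanged, and accept the pool if its collagen is reproducibly low enough.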